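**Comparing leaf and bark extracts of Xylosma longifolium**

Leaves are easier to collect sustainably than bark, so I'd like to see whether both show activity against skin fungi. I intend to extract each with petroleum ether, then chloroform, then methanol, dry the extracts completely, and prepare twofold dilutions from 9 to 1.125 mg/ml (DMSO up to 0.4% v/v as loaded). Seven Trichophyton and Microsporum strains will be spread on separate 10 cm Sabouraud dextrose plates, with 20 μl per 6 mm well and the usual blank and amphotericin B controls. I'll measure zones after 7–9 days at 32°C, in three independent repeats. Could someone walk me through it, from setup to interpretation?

The material starts as equal weights of dried, powdered leaf and bark. Petroleum ether removes waxes and lipids, chloroform takes moderately polar compounds, and methanol takes phenolics and glycosides. Gentle, complete drying removes solvents that could inhibit fungi, along with some plant volatiles. Each residue should be weighed so that activity can be related back to the tissue collected.

Redissolving gives 9, 4.5, 2.25 and 1.125 mg/ml, so the wells receive 180, 90, 45 and 22.5 μg. DMSO travels with the extract and can inhibit dermatophytes, but clear inhibition generally needs sustained concentrations around a percent or more. Each well holds at most 0.08 μl, starting at 0.4% and falling as it spreads through the agar. It is very unlikely to produce a zone, and a blank containing 0.4% DMSO checks this directly.

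The compounds must then leave the well. Greasy constituents may precipitate or diffuse poorly, so a small zone can understate their potency. This could affect the ranking of petroleum ether against methanol extracts, but it cannot create false activity and matters less when leaf and bark are compared within one solvent. Any precipitate should be noted.

In practice, each strain is spread as a standardised inoculum on agar of uniform depth, and wells are cut, loaded and allowed to absorb. Plates are kept from drying at 32°C for 7 to 9 days, which suits these slow growers. Matching leaf and bark zones are read on the same day, as two perpendicular diameters including the 6 mm well.

The plan should answer the question as it stands. The blank should show growth up to the well edge, and amphotericin B should inhibit susceptible strains. Extract zones that widen with dose can then be credited to plant constituents. If leaves give zones comparable to bark across the strains, they are a reasonable substitute to pursue, with broth dilution as the next step for measuring potency.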